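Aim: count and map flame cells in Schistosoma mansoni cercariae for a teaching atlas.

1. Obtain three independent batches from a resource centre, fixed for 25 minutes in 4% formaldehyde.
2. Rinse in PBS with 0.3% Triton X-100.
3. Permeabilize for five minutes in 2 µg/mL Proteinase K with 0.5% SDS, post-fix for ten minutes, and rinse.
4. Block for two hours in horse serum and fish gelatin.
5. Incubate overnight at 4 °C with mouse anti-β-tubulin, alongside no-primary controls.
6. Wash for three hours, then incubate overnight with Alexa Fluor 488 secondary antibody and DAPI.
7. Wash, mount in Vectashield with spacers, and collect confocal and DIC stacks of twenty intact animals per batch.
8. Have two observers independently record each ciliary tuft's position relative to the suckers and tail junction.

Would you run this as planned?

The main question is whether a flame cell stays in place and remains recognizable between fixation and imaging. A cercaria is small enough for formaldehyde to penetrate quickly, and 25 minutes should stabilize its tightly bundled cilia. Because the animals arrive fixed, they cannot age or begin transforming in transit. Some will contract or lose their tails, but you select intact specimens and map against anatomical landmarks, which is adequate for a teaching atlas.

The antibody must then cross the glycocalyx and tegument. Poor entry would hide cells, while excessive digestion could destroy epitopes or loosen tissue. Five minutes in dilute Proteinase K with SDS is a restrained treatment, and post-fixation secures the tissue before the long incubations. Overnight exposure should allow diffusion through such a thin animal. Patchy penetration would probably show up as missing partners in a bilaterally paired system, or as differences between batches.

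Once inside, the antibody will also bind tubulin in nerves, sensory endings and ciliated stretches of the excretory ducts. The no-primary controls cannot distinguish these, since the binding is real, and duct cilia are the likeliest source of an overcount. However, flame cells have compact, bright tufts beside a nucleus at the ends of tubules, whereas duct cilia run along the tubules and sensory cilia lie at the surface. Your confocal stacks, DAPI and DIC give both observers reasonable means to tell them apart, so another marker does not seem necessary.

Nonspecific secondary binding and fluorescence from the acetabular glands should be apparent in the controls. In the mount, spacers prevent flattening, and optical sectioning separates tufts that would overlap in a projection. Imaging whole animals also captures the pair near the base of the tail.

I would run this as planned. The remaining risk is an occasional faint or ambiguous tuft, which is unlikely to distort a pattern drawn from sixty animals. I am fairly confident that it will give you a reliable count and map.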